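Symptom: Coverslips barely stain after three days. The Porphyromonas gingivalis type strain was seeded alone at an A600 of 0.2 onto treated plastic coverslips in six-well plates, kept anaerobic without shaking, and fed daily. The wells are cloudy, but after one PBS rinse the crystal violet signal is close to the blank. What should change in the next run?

Remedy: Reduce the starting A600 to 0.01. Cloudy wells with bare coverslips point to failed attachment. Adding cells helps a broth culture start, but here it can reduce or prevent biofilm formation.

Wash a 48-hour culture once in PBS and resuspend it in brain heart infusion with hemin and menadione, pre-reduced for at least 48 hours. Calculate stock volume as 0.01 × final volume ÷ stock A600. For 20 mL from a stock at 1.0, mix 0.2 mL with 19.8 mL of medium. Incubate anaerobically for 72 hours, changing about three-quarters of the medium daily, and rinse once, gently. This small inoculum establishes despite the feeding.

The density effect rests on one laboratory's observation, with no known cause or cutoff. Check it by seeding 0.003, 0.01, 0.03, 0.1 and 0.3 from three independent cultures and choosing by the stain retained after rinsing, minus a medium-only coverslip. If the wells are clear as well as the coverslips bare, check viability and anaerobiosis instead.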